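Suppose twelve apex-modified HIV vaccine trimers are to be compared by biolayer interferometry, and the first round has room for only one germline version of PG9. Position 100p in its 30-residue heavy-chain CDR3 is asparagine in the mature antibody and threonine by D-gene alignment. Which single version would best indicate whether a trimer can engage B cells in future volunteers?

Each volunteer generates junctions afresh, so the relevant quantity is a population frequency, which one lineage's ancestry cannot supply.

Let p(r) be the fraction of precursors carrying residue r at 100p. A construct carrying r matches a random precursor there with probability p(r). The best match therefore maximizes p over all twenty residues.

Assume that similar loops in unexposed donors represent those precursors. Revert the templated D and J residues, then search several deep repertoires for 30-residue loops matching from the D motif to the anchored end. Preserve spacing, leave 100p and the V-D junction free, and allow germline or mature residues at mutated D sites. Repeated reads are not independent junctions, so count clonotypes once per donor:

p(r) ≈ matching clonotypes with r / all matching clonotypes.

The maximum should recur across donors and withstand removing any one. For these loops it is tyrosine, ahead of both asparagine and threonine.

Matching one position gives a usable construct, but establishes neither better immunogens nor binding to other junctions. Load the tyrosine version first, then test its binders against diverse natural precursors.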